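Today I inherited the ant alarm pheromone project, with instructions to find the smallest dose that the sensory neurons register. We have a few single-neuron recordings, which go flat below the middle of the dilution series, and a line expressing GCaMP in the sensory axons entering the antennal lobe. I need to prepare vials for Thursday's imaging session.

My first instinct, like anyone's, is to stop diluting where the spikes disappear. But those few cells could conceal a slight response that becomes visible when a glomerulus pools N axons, improving signal-to-noise by up to √N.

I cannot assume that gain survives our optics in ants, so I will prepare two further dilutions plus solvent. I will measure each responsive glomerulus whole, average repeats per ant, and look for dose-dependent signals above solvent.

Before attributing any later treatment effect to receptor sensitivity, I will also need spike curves, since terminals can regulate calcium independently.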